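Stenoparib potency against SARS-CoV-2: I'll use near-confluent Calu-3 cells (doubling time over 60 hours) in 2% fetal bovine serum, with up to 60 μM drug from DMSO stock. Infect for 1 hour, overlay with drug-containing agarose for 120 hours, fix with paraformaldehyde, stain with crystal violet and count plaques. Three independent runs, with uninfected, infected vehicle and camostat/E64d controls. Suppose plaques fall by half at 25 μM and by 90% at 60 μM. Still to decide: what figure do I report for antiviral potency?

The main concern is that five days of PARP inhibition could damage the cells and mimic antiviral activity. Such toxicity depends largely on DNA replication, however. With a doubling time above 60 hours, 120 hours allows fewer than two doublings, and near-confluence in 2% serum should allow considerably fewer. The readout also helps, because plaques are counted as holes in a stained monolayer. Killing extensive enough to remove half the plaques should visibly thin or strip that layer. Subtler metabolic effects remain possible, but are a less likely explanation for a 90% reduction.

Solvent is a smaller concern. Assuming a 10 mM stock, DMSO would be roughly 0.25% at the midpoint and 0.6% at the top dose, which is usually tolerated and is covered by a matched vehicle control.

The figure to report is a plaque-reduction EC50 of about 25 μM, with an EC90 of about 60 μM, specifying nominal overlay concentrations, Calu-3 cells and 120 hours of post-infection exposure. The final estimate and interval should come from curves fitted to the three runs, with monolayer integrity noted. Claiming a selectivity index would additionally require a CC50 from uninfected, drug-treated cells under matching conditions.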